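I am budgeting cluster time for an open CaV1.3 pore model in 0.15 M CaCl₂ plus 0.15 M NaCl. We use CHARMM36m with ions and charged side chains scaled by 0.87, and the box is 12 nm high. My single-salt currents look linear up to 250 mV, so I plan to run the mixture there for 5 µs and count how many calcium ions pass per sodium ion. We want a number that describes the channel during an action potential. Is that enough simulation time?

Change the voltage first, because more time at 250 mV would only sharpen a ratio that may be over tenfold too low. Calcium in the filter excludes sodium, and single-salt linearity says nothing about that competition. A similar model can favor calcium by tens to one near 100 mV yet barely discriminate at 200 mV. The extra drive may weaken the block or help sodium bypass it, but the mechanism is unsettled.

1. Choose the field from E = V/(fLz). With f = 0.87 and Lz = 12 nm, 100 mV requires about 9.6 mV/nm.
2. Budget tens of microseconds across replicates. Expect a few calcium crossings per microsecond and only a handful of sodium crossings overall.
3. Add a calcium-free run at the same voltage. Compare sodium conductance and filter occupancy with the mixture, where an intact block should suppress sodium by hundreds of times.
4. Report both counts, their ratio, a 95% counting interval and the effective voltage.

Keep any 250 mV results separate. If you want to claim still higher selectivity below 100 mV, simulate that voltage too.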